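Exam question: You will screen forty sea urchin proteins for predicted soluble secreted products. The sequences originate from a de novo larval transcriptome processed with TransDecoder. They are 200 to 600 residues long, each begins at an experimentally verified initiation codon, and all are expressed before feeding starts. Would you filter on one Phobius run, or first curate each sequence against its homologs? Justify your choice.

Model answer: Automated translation followed by a position-dependent prediction raises the question of whether the sequences begin in the right place. Spurious leading residues can make a terminal signal seem internal. In particular, an overly early TransDecoder start can lead Phobius to report a signal peptide as a transmembrane helix, which calls for trimming to the nearest methionine upstream of the helix and a second run.

That error needs a wrong start, however, and these forty starts have been established by experiment. Phobius will see the N-termini that the ribosome makes, whichever program first proposed them. Curation would only substitute inference for direct evidence.

I would therefore run Phobius once on the sequences as given, retain those with a signal peptide and no transmembrane helix, and report them as predicted soluble secreted proteins.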